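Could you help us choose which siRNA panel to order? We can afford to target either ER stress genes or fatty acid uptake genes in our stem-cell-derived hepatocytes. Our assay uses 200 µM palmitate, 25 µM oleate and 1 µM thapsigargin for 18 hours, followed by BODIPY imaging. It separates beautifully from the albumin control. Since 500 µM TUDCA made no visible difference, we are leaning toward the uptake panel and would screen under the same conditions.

Hold the order until you have retested TUDCA with less palmitate. At 200 µM, it can leave lipid unchanged in cells that it would rescue at 0–50 µM. Fatty acids alone may supply over half your signal, which limits the possible drop. They might also help overwhelm the chaperone, although that is untested. You could be discarding the ER stress panel because of your medium.

1. Keep 25 µM oleate and prepare media with 0, 50, 100 and 200 µM palmitate.
2. Give each medium four arms: fatty acids only (F), plus 1 µM thapsigargin (S), plus thapsigargin after 500 µM TUDCA (R), and plus TUDCA without thapsigargin. Carrier, TUDCA-only and thapsigargin-only controls bring this to 19 groups, or 57 wells in triplicate.
3. Sample parallel wells at about 4 hours for CHOP and spliced XBP1, which can fade by your imaging time. Unless TUDCA lowers them, unchanged lipid tells you little.
4. At 18 hours, measure lipid per cell. Check that nuclear counts hold steady and whether TUDCA lowers lipid without thapsigargin.
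5. For each medium, calculate thapsigargin's share, (S − F)/S, and the fraction of it rescued, (S − R)/(S − F). Disregard the second ratio when S is near F.
6. Treat 0 and 50 µM as the primary comparisons. These thresholds rest on narrow evidence, so find the lowest load where S clearly exceeds F in your line and confirm rescue there in independent experiments.

To show that your full cocktail can respond at all, give extra wells 20 µM obeticholic acid 24 hours ahead.

If TUDCA lowers both markers and lipid at low loads, the ER stress panel is justified, and you should screen at the confirmed load. The knockdowns will also help separate ER effects from TUDCA's other actions. If markers fall but the added lipid persists even at low loads, the uptake panel becomes the better bet.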